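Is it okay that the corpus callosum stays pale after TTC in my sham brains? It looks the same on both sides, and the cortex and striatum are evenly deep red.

Yes, that's normal. TTC turns red when dehydrogenases in living mitochondria reduce it to formazan, and white matter is rich in myelin and has much less of this activity than gray matter. A symmetrically pale corpus callosum with evenly deep red cortex and striatum is just what a well-stained sham should look like. The anterior commissure, internal capsule and fimbria will often be pale too, so there is no need to stain longer or change the concentration.

It only matters when you measure infarcts, because a color threshold can count healthy white matter as dead tissue. Use the opposite hemisphere as your anatomical guide, and either exclude these tracts or subtract the matching contralateral pale area, applying the same rule to every brain. Running your shams through the analysis is a handy check, since they should come out at essentially zero.

If you ever need to assess injury in the callosum itself, use Luxol fast blue or myelin basic protein staining, as TTC has too little contrast there. Otherwise, carry on with your current protocol.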